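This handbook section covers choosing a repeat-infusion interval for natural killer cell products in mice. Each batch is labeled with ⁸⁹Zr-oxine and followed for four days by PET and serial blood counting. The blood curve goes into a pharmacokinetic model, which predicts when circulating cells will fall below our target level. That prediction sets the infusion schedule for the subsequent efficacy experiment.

1. Collect the modeling data under deferoxamine, at 50 mg/kg intramuscularly. Zirconium from dead cells otherwise lingers in blood and accumulates in bone. Apparent exposure can be severalfold too high, leading you to space infusions too widely. Controls alone cannot clear it.
2. Start 30 minutes before infusion and continue three times daily through the last measurement, because leakage never pauses. Obtain approval and alternate legs. For ⁶⁸Ga, substitute deferiprone at 26 mg/kg by gavage, which clears gallium better.
3. Include unchelated recipients to estimate removable background, and free-isotope groups with and without chelator to gauge the remainder.
4. Confirm equal label retention by live cells in drug and buffer, since stripping would mimic rapid clearance.
5. Convert donor qPCR to percent injected dose per gram: 100 × cells per gram ÷ cells injected. Fit the model only when the ratio of the radioactivity and qPCR curve areas is near one, because correlation cannot detect inflated scale.
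6. Pilot tolerability and cell function, because this regimen has limited support. Renal impairment or sensitivity to iron depletion may rule it out.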